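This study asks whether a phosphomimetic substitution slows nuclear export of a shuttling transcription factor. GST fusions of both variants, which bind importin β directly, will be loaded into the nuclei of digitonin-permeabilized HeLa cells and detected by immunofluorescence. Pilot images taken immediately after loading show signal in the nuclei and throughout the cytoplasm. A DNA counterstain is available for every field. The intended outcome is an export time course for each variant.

Include 0.01% Triton X-100 in both the loading and export mixes. In conventional detergent-free buffer, cargo can adhere to cytoplasmic remnants, where it resembles exported protein. This trace dose can suppress adhesion without opening the nuclei.

We will load for 60 minutes at room temperature with 1 µM each of cargo, importin β1 and NTF2, 2 µM Ran and an energy-regenerating system. After washing, we will add 0.1 µM CRM1, 1 µM Ran, 1 µM RanBP1 and energy, then fix at successive times. The endpoint is nuclear cargo intensity divided by DNA intensity, in at least 30 cells per variant and time.

Because the additive's benefit has not been quantified, we will first compare it with no blocker and with 1% BSA under identical imaging. We will select the lowest background that meets three criteria:

1. Without a staining detergent, PARP antibody stays outside nuclei after the whole incubation but enters after 0.25% Triton.
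2. Nuclei exclude a dextran near the cargo's size.
3. Loading requires receptor and energy, and cargo remains nuclear without export factors.

Leakage will prompt a lower Triton dose or a switch to 1% BSA.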